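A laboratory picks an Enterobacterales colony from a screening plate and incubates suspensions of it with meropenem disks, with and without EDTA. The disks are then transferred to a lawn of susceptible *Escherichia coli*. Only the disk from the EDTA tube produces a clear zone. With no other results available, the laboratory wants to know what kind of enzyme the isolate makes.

Zones reflect leftover drug, and drug loss roughly follows cell number × activity per cell × time. A huge inoculum therefore lets weak chromosomal serine enzymes, such as SED-1, exhaust the disk. EDTA could reduce loss by inhibiting a metallo-enzyme or, on thin evidence, by suppressing cells. To separate these, obtain carbapenem MICs and carbapenemase PCR, then retest using imipenem with and without relebactam against serine and metallo-enzyme controls. Recovery supports a serine enzyme. Because true metallo-enzymes can accompany low MICs, negative PCR and ceftazidime-avibactam susceptibility, maintain precautions until inhibitor tests or sequencing resolve the question.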